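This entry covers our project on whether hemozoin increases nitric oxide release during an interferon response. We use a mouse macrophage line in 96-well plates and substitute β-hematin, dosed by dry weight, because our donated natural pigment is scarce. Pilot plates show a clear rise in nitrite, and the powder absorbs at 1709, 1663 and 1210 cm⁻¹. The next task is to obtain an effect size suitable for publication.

1. Treat the pilot powder as unverified. Those infrared bands appear at any crystal size. At 50 µg/ml, clumped nanocrystals give roughly three times the IFNγ-only nitrite, against twice for parasite-sized crystals. These guide values rest on one mouse line and may not hold in tissues or human cells.

2. Dissolve 500 mg hemin in 100 ml degassed 0.1 M NaOH with 30 minutes of gentle stirring. Still stirring, add propionic acid dropwise over 20 minutes to about pH 4. Rushing or omitting stirring encourages nanocrystals.

3. Switch off the stirrer and hold at 70°C for 18 hours. Hotter annealing also favors tiny crystallites.

4. Remove residual heme with three three-hour washes in 0.1 M sodium bicarbonate, alternating with water. Alternate methanol and water three times, then vacuum-dry over phosphorus pentoxide for reliable weighing.

5. Image every batch by scanning electron microscopy, requiring uniform 0.8–1.0 µm crystals. This is the key check, since oversized crystals can also diffract sharply.

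6. Record Cu Kα powder diffraction. Allowing for instrument broadening, the (031) and (131) peaks should be about 0.3° wide at half maximum. Widths near 0.8° signal nanocrystals. Remake failures rather than correcting for surface area, because activity changes far less than size does.

7. Test 5, 25 and 50 µg/ml with and without 100 U/ml IFNγ. At 24 hours, divide nitrite with crystals plus IFNγ by nitrite with IFNγ alone. Crystals alone should cause no rise. Run the pilot powder alongside the accepted batch to measure its bias.

8. Compare the accepted batch with the donated pigment at equal heme doses in our cells. Natural pigment carries lipids and can be more stimulatory than acid-precipitated material, so even the pilot may not have overestimated it. Evidence here is sparse and lacks size measurements, which is why we check the direction ourselves.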